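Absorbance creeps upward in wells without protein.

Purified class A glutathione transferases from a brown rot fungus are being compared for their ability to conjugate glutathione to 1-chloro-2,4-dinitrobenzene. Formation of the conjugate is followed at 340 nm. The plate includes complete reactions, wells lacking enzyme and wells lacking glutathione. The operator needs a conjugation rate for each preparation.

Subtract the enzyme-free slope from each complete reaction's initial slope, and keep the glutathione-free wells as ordinary negative controls. The drift is expected from uncatalyzed conjugation.

Wells without glutathione need scoring as a separate activity assay when the substrate is 4-methylumbelliferyl acetate. Fungal class A enzymes can hydrolyze that ester unaided, and glutathione may either hasten or hide the reaction. Here the measured product is a glutathione conjugate, which cannot form without glutathione, so that concern does not apply. Convert the corrected slopes to rates using the conjugate's extinction coefficient and the path length.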